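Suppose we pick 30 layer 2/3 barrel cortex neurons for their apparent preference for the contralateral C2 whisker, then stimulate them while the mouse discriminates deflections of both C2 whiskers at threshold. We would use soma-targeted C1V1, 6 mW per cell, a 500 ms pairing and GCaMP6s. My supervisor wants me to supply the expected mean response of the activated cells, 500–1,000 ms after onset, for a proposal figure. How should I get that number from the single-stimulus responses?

An ensemble picked for tuning will still be mostly untuned. I should expect about two-thirds of its activated targets to show no significant side preference, and that changes the arithmetic. The truly contralateral-preferring targets add light and touch without loss on average, whereas untuned and ipsilateral-preferring ones come up about 0.1 ΔF/F short. Docking everyone by that amount would put my figure too low, and treating everyone as tuned would put it too high.

So I begin by confirming which targets respond to light, then test each one's contralateral trials against its ipsilateral trials (rank-sum, p < 0.05). About 40% of the session can go to those unilateral trials. The rest divides equally, in random order, among blanks, light only (mean P), bilateral only (mean S) and the combination (mean C). Each class then has a gap, D = P + S − C.

Before drawing anything, I want a few pilot sessions at the planned power and one below it, perhaps 4 mW. They will show whether the gap is near zero in our well-driven cells and positive in the others, and whether it varies as P changes.

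For a sketch, suppose that 24 targets activate, with P = 0.30 throughout. Say eight are well-driven contralateral cells with S = 0.20, and sixteen are untuned with S = 0.05. The first group should average 0.50. The second should average 0.30 + 0.05 − 0.10 = 0.25. Weighted together, they give about 0.33 ΔF/F, and the figure should show both groups as well as that total.

Any panel on untargeted, whisker-responsive cells nearby needs their whisker response cut by about 20%, with contralateral-preferring cells also reduced.

If the pilot bears this out, I'll plot the undiscounted sum for the well-driven contralateral targets, subtract our measured D for the rest, and weight by the actual class counts.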